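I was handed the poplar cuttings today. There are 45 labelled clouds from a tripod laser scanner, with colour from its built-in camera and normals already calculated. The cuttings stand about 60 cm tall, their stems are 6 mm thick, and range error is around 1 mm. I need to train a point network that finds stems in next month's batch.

My instinct is to jitter by a millimetre, but that probably lets the network memorise these few plants. Useful noise could be several centimetres, enough to erase the stems visually. I will normalise height to one and sweep σ through 0, 0.02, 0.04, 0.08 and 0.12, going further if it keeps helping. Every training load gets new, unclipped Gaussian noise per coordinate, while normals, colours and labels stay fixed. Evidence for laser scans is lacking, so I will let stem F1 on clean validation clouds decide, across several seeds.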